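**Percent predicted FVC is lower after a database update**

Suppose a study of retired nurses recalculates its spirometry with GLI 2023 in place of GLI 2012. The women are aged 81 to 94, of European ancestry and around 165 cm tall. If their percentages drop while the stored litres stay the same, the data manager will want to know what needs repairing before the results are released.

This drop is expected. GLI 2023 predicts slower FVC decline in late life and overtakes every GLI 2012 group at about 78 in women of average height. Being pooled does not keep it below the European prediction.

Calculate both equations at each nurse's age and height, comparing volumes and annual percentage decline. Each new score should equal old score × old prediction / new prediction, and any that does not needs recalculating. Keep the update, and release the GLI 2023 results together with a second analysis using GLI 2012 Other, the average of the four group predictions.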